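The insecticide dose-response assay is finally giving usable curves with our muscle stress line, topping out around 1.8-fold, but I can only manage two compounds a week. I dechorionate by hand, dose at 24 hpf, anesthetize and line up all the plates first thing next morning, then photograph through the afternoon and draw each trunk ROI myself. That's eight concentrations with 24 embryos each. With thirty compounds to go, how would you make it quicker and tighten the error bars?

I'd first change the timing and automate the ROIs. Your last embryos get hours more development and anesthesia than your first, and tricaine suppresses the muscle activity through which many insecticides cause stress. That drift could matter at 1.8-fold, especially if you image in dose order. Check by plotting existing control values against imaging time.

1. Anesthetize each plate 10 to 15 minutes before imaging, using about 160 mg/L buffered tricaine. Stagger dosing to match exposure times, and spread concentrations across the imaging order.

2. Dechorionate in bulk with 1 mg/ml pronase for roughly 5 to 10 minutes, washing thoroughly once chorions start to break. Also compare one compound with chorions on during exposure, although hydrophobic ones may behave differently.

3. Use agarose orientation molds in 96-well plates and take one brightfield and one fluorescence image at 2x to 4x, with fixed, unsaturated settings. Save stage positions if you can.

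4. Have Fiji or CellProfiler outline the embryo in brightfield, exclude the head and yolk, and report background-subtracted mean intensity. Thresholding the reporter itself would make the ROI depend on the response. Validate against your hand-drawn set, then just review the overlays.

5. Screen at five concentrations with 12 embryos each. With 12 vehicle and 12 positive controls, that fits one compound per plate. Subsample your existing data to confirm that 12 is enough, and reserve eight-point curves for hits.

6. Use tightly staged embryos from homozygous reporter fish crossed to wild type, if available, so copy number is uniform. Normalize to each plate's vehicle controls, and score dead or grossly malformed embryos separately.

7. Repeat hits on three days with 8 to 12 embryos per concentration, since independent clutches tell you more about EC50 uncertainty than extra siblings.

Rerun one known compound this way before switching. If the curve holds, six to eight compounds a week is a reasonable target for the first pass.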